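You might think that a cell passing every standard marker test for a dendritic cell must be one. In mouse colon, you would often be wrong. Certain macrophages carry dendritic markers and lack the usual macrophage marker, so they inflate the count, and their behaviour gets attributed to dendritic cells.

A rule excludes only the alternatives it was built to exclude. Keep that in mind as we turn to muscle.

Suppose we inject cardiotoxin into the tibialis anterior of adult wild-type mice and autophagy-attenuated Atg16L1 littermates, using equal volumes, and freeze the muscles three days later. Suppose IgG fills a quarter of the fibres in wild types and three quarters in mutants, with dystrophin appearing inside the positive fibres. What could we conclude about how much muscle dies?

Notice that we would be naming cells by their markers in an unfamiliar background, where something else may qualify. The mutant muscle is our colon, and necrotic fibres are our dendritic cells. Who are the macrophages? Fibres whose membranes open without fatal consequences. Include them, and you announce a tripling of death that you haven't shown.

In this line, IgG uptake and internal dystrophin both extend to fibres that apparently survive. So you may conclude that permeability increased. Necrosis may have increased too, but that remains unresolved.

Immunologists can fix their problem with better surface markers. We need morphology and time. Go back over each whole section, and score positive fibres as leaky when their size and shape are normal, their nuclei peripheral and their surroundings free of infiltrate. Then examine that region in other animals around day 6. Loss of IgG alone won't decide it. Small, centrally nucleated fibres with embryonic myosin would mean replacement, while full-sized fibres with peripheral nuclei would support survival.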